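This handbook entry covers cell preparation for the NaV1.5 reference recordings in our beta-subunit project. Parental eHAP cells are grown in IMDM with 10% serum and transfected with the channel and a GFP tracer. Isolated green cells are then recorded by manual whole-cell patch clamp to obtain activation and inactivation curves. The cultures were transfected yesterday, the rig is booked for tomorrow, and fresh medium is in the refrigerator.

Use the ordinary preparation. Blebbing after fresh medium and pipetting is a problem of the BeHAPe derivative, which needs conditioned medium and a 10 µm mesh to help it seal. These cultures are parental eHAP, which does not show that behavior, so tomorrow's booking can stand.

1. Detach the cells with the usual reagent, stopping once they release, because needless exposure stresses them.
2. Wash and resuspend them in fresh complete medium. This removes the reagent and supports reattachment.
3. Triturate gently until the clumps separate, since attached neighbors can compromise the voltage clamp.
4. Plate at low density and incubate overnight, so that single cells are firmly attached for recording.
5. Exchange the medium for bath solution when the rig is ready, because residual serum can hinder sealing.
6. Choose healthy, isolated green cells, as fluorescence marks those likely to carry the channel.
7. Monitor access resistance and compensate for it, because large sodium currents produce voltage errors.

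If seals are poor, make the normal checks of pipette tips, solutions, vibration and culture health.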